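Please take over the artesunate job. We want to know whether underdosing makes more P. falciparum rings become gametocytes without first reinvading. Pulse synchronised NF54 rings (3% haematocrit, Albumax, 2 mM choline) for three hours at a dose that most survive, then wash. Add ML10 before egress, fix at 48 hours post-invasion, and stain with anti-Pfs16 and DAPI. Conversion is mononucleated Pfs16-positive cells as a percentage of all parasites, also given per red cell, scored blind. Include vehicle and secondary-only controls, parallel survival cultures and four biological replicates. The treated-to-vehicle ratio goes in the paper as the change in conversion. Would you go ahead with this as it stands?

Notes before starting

Reinvasion would spoil the question, but ML10 blocks egress, so schizonts should stay countable and no second generation should appear. Choline should keep background commitment low in Albumax. It might blunt an induced response, but it is equal in both arms and simply defines the conditions. Selective loss of asexuals could inflate the percentage, though most parasites survive this dose, and the count per red cell would expose a shrinking denominator.

What bothers me is the definition of a gametocyte. In vehicle at 48 hours, asexuals should be multinucleated, so having one nucleus does much of the discriminating. Artesunate makes surviving rings pause or grow slowly. Treated cultures may therefore contain many asexuals that are still mononucleated at fixation, leaving Pfs16 to carry the whole distinction. It is strongly enriched in gametocytes, but I can't assume that weak expression or primary antibody binding is absent from stressed trophozoites. Against a choline-suppressed baseline, a few miscalled cells could double the ratio.

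Delay could also push the other way, since real young gametocytes need time to accumulate Pfs16 and may still be negative. Either way I'd be comparing different developmental ages. Secondary-only slides won't reveal that, survival cultures count delayed parasites as survivors, and expressing the result per red cell leaves the numerator just as wrong. Four blind replicates could reproduce the bias perfectly.

I'm quite sure there will be some delay, though unsure how far it would move the ratio, so I won't report the 48-hour figure alone as conversion. I'll keep portions of both arms under ML10 and fix again at 72 and 96 hours, counting per red cell as arrested schizonts deteriorate. That gives laggards time to divide and true gametocytes time to declare themselves. I'll also co-stain for Pfg27 to confirm identity. Only an excess of double-positive, mononucleated cells that persists after the treated arm catches up goes into the paper as increased conversion.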